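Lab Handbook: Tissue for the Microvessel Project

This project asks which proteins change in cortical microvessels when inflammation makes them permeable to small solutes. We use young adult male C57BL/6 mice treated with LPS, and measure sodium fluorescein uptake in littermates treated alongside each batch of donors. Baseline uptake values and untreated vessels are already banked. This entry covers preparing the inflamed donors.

1. Give 2 mg/kg LPS intraperitoneally on two consecutive evenings, one hour after lights-off. Repetition usually produces leak with very few losses.
2. Do not substitute one larger injection, because 3 mg/kg barely opens the barrier and 5 mg/kg can kill donors.
3. Harvest vessels and assay littermates 24 hours after dose two, when leak is expected. Watch weights and humane endpoints until then.
4. Qualify a small batch against vehicle controls first, checking survival and uptake, because support is limited and laboratories disagree.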